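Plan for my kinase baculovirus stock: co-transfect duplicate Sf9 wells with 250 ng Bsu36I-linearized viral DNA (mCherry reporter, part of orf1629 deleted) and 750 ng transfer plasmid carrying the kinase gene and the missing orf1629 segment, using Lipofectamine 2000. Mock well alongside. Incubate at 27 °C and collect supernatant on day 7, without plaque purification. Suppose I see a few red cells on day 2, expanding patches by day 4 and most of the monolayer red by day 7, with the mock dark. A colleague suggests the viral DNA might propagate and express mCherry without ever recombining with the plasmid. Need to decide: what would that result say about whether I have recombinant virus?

Because mCherry is on the viral backbone, a red cell shows only that viral DNA has entered and been expressed. The few red cells on day 2 could therefore arise without recombination. Expanding patches require more, since infectious virus must pass between cells.

The selection relies on orf1629 being essential for producing that virus. Religating the backbone cannot restore missing sequence, and Sf9 cells do not supply it. The transfer plasmid is the only source, and recombination that repairs the gene also brings in the adjacent kinase cassette. Any temporary complementation in co-transfected cells would fail in the next round of infection, so it could not turn most of the monolayer red.

The other concern is parental carryover. Older linearized systems start from viable virus and remove part of orf1629 by digestion, so uncut molecules give a background that plaque purification removes. Here the backbone is described as carrying the deletion, so even uncut molecules are defective, and linearization further disfavours single-crossover products. If the deletion were created only by the digest, some parental virus would be possible, but a good digest would still leave it a small minority.

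The progression from isolated cells to patches to a largely red monolayer is therefore strong evidence of replicating recombinant virus. The colleague's suggestion can explain the first red cells but not the spread. The day 7 supernatant can be collected and amplified without plaque purification, with kinase production confirmed in the usual small expression test, since fluorescence does not measure it.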